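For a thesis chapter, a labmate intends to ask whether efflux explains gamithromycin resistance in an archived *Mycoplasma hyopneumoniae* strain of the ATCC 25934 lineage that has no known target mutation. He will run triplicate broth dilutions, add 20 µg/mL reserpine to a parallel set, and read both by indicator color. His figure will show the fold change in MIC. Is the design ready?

The dose needs changing. Cultures of this lineage grow poorly when given 20 µg/mL reserpine without antibiotic, so his figure could present growth inhibition as efflux. With 5 µg/mL they grow normally, and MICs in strains like his can still fall a hundredfold. Those findings cover a single medium, so he should verify tolerance in his broth first.

He should then run the comparison at 5 µg/mL, match the solvent between sets, and plot only runs in which reserpine-only, solvent-only and untreated controls change color together.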